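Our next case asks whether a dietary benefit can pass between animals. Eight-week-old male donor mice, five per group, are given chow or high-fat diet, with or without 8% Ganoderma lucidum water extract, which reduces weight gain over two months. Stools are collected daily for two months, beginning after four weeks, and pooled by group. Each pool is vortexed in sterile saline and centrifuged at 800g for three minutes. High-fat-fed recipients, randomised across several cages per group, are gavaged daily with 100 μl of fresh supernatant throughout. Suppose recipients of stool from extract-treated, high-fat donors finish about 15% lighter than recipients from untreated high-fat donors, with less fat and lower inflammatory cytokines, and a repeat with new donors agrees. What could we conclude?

We could conclude that protection against diet-induced weight gain and inflammation is transferable through stool, most probably by the altered gut microbiota. Both recipient groups ate the same diet and received the same handling, so what distinguished them was their donors' treatment. Randomisation across several cages makes a cage effect unlikely, and the repeat with new donors matters because each pool represents only one donor group.

We might wonder whether four weeks of treatment is long enough for the early stools to carry the relevant community. Mouse gut bacteria respond to dietary change within days, however, and collection continues until the donors have had about twelve weeks of treatment. Even if the earliest transplants were less effective, they would shrink the difference between recipients, and could not create it.

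The gentle spin removes debris while leaving most bacteria suspended, along with soluble stool components. We can therefore say that the benefit passes between animals in this preparation, and our next step is to find which organisms or products carry it.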